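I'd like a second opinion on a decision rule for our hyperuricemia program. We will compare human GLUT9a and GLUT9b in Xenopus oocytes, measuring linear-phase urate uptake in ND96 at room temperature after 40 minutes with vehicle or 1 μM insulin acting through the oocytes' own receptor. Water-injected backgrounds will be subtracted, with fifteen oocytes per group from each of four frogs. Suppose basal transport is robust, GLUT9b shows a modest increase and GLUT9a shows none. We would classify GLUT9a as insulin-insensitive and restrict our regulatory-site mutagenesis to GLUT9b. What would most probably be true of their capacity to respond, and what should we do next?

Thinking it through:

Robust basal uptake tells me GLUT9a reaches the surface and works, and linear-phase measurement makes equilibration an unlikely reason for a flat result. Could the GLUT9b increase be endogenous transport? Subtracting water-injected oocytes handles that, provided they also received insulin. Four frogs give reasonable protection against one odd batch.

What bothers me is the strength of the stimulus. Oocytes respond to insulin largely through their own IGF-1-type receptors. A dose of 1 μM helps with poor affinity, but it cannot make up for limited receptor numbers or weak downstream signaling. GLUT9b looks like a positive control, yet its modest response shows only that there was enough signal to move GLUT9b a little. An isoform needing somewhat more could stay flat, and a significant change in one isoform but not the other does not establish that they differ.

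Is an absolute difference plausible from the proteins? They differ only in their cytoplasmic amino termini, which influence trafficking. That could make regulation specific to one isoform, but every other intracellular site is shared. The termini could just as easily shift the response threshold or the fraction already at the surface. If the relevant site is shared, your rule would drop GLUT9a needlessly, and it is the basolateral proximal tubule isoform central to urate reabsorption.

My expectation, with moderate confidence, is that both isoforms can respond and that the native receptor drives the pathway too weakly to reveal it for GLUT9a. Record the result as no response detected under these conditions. Which condition should change, then? More insulin is unlikely to help at 1 μM. Coexpressing human receptor is tempting, but it leaves the bath untouched, so if the medium restrains the response, another flat result would mislead you more convincingly.

Reasoning cannot pick out the culprit, but a limited amount of experimental evidence points to external potassium. The 2 mM in ND96 is enough to conceal a severalfold insulin effect. With potassium removed, the native receptor suffices, and GLUT9a can rise roughly threefold, overtaking GLUT9b in fold terms. Stronger signaling is the suggested explanation, though voltage or direct effects on the transporter may contribute.

So replace the KCl with NaCl, giving 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. After expression in ordinary ND96, use this medium for both the 40 minute treatment and linear-phase uptake. Keep an ND96 arm from the same frogs, with separate vehicle and water-injected groups in each buffer.

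Calculate stimulated minus basal uptake alongside their ratio. GLUT9b can have a much higher baseline than GLUT9a without potassium, so its smaller fold change may represent a similar amount of extra transport. This tests capacity in an artificial medium, and I expect it to justify keeping both isoforms in the mutagenesis.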